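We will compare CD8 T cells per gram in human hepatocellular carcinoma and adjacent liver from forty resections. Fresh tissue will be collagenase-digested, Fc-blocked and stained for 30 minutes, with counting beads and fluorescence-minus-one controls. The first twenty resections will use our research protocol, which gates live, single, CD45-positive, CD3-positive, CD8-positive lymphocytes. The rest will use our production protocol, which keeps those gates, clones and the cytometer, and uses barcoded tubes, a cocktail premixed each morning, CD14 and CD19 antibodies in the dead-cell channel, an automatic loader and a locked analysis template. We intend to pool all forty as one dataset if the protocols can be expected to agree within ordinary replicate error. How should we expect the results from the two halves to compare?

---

Premixing gives the antibodies time to interact and tandem dyes time to degrade, but a few hours, cold and dark, should hardly move populations as bright as CD3 and CD8. The loader lets cells and beads settle while waiting, which could alter their ratio, though ordinary mixing before acquisition restores it. Barcodes do nothing to the sample, and a locked template should cope with well-separated populations on the same cytometer.

The antibodies added to the dead-cell channel need more thought, because anything they stain is discarded before we ask whether it is a T cell. CD19 should cost us little beyond B cells, which the CD3 gate already excluded. CD14 would be similarly harmless in blood. Human liver, however, contains resident CD8 T cells that carry CD14, which they can acquire from neighbouring myeloid cells, though labs differ on how common such T cells are. These are live, single, CD3-positive cells, so the research protocol counts them, while the production protocol would discard those staining above the threshold. Fc block cannot prevent this, since the binding is specific, and fluorescence-minus-one controls would not flag it unless we examined what was excluded.

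The beads are unaffected, so the loss passes directly into cells per gram. If, for illustration, a tenth of the CD8 cells stained, we would report a tenth too few, and averaging more resections would not remove that bias. Nor can we count on it cancelling within patients, because tumour and adjacent liver have different myeloid surroundings and need not contain the same fraction. With the protocols used consecutively, the shift could pass for a difference between patients.

We should therefore expect the production half to risk reading systematically lower, with a possibly distorted tumour-to-liver ratio. We can be fairly confident of the direction, but less so of the size. We should leave CD14 out of the dead-cell channel, and pool all forty only after a few split digests of both tissues show that the amended protocol agrees with the original.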